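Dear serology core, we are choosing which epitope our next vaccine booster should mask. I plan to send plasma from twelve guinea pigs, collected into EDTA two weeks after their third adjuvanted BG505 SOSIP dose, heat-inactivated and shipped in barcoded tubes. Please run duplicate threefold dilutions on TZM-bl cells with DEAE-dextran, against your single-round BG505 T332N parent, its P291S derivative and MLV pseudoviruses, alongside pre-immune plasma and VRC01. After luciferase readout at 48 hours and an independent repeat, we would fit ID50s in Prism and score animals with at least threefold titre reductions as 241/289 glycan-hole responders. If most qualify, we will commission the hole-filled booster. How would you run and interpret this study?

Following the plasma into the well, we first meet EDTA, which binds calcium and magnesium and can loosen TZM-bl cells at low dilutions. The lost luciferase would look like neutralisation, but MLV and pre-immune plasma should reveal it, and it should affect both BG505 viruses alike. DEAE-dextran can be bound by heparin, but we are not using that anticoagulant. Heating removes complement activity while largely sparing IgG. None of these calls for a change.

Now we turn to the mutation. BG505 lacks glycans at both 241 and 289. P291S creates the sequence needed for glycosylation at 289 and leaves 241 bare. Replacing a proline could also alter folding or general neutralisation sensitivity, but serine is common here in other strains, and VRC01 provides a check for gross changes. What remains untested is whether the effect stays within the hole. A titre drop tells us that antibodies are hindered by the new glycan or the lost proline, which is not the same as locating their footprint. Reasoning cannot tell us how far that disturbance reaches. Experimental results indicate that this mutant also escapes antibodies to the adjacent C3/V4 epitope, which immunised guinea pigs can make, although the evidence is too thin to say how commonly.

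Such plasma would give a repeatable drop with perfectly clean controls. We could thus obtain our majority and mask the wrong epitope. To separate the two responses, we need changes on each side that leave position 291 alone.

We should run the planned assay with S241N added as a single knock-in, which also covers antibodies on the 241 side, and with two C3/V4 mutants, one lacking glycan 339 and one altered at 357–360. We would order the booster only if most animals lose titre against S241N while largely retaining it against the C3/V4 mutants. The reverse pattern points to C3/V4, losses on both sides suggest mixed responses, and a P291S loss alone leaves the epitope unresolved.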